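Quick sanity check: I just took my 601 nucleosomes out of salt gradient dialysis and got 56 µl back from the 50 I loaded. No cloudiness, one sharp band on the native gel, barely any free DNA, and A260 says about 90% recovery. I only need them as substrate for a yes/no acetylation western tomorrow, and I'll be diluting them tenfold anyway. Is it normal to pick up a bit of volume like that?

Yes, that is normal. Your sample starts at high salt, so it draws in some water during dialysis, and going from 50 to 56 µl is unremarkable. A clear solution, one sharp band, little free DNA and 90% recovery add up to a good prep.

Use the concentration you measured after dialysis for your tenfold dilution. Keep the nucleosomes on ice or at 4 °C overnight rather than freezing them, and dilute just before setting up the acetylation reaction, since they keep better concentrated. You are fine to go ahead tomorrow.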